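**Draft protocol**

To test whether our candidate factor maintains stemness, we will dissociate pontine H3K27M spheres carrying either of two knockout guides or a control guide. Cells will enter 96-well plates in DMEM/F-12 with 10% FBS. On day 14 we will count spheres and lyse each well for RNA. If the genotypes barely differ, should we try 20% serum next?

**Comments**

Before strengthening the treatment, consider the fixed stopping point. A process that is still under way at the cutoff gets recorded as one that cannot happen. In thick spinal slices, for instance, a channel blocker can need ninety minutes, probably partly to reach deep cells, so a twenty-minute test misses neurons that would respond.

What you risk missing is recovery of the controls. Both genotypes flatten, and controls may produce spheres again only after two to three weeks of increased death. Day 14 could therefore make the factor seem dispensable. Extend the assay before changing the dose:

1. Seed one million serum-naive cells per T25 in 10% FBS. Small wells may hold too few resistant cells.
2. Continue through the die-off without passaging. A reasonable feed is a half change twice weekly, with floating cells returned.
3. At weeks four to five, count floating spheres in ten random fields per flask, across three experiments.
4. At week ten, extract RNA and protein from spheres and adherent cells separately. Adherent controls can silence the factor, so pooling hides the difference.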